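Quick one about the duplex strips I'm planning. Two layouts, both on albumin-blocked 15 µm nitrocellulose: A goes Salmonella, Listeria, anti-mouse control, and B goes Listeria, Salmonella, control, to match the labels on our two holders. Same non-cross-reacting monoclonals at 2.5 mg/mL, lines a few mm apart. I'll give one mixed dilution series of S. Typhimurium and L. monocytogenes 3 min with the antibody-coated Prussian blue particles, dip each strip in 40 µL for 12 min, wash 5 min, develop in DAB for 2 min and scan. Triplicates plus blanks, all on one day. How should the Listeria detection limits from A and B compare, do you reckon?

I'd expect about the same limit from both, since the antibody, sample and development are identical. Position could matter if the farther Listeria line saw less sample, or if the Salmonella line stripped out or blocked its complexes on the way. But a few millimetres adds only a short delay in a 12 min run, and essentially the same liquid passes both lines once they're wet. Your antibodies don't cross-react, and near the detection limit there should be too few captured Salmonella to clog 15 µm pores or use up the particles. You might see a slight intensity difference, but A and B should agree within about one dilution step.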